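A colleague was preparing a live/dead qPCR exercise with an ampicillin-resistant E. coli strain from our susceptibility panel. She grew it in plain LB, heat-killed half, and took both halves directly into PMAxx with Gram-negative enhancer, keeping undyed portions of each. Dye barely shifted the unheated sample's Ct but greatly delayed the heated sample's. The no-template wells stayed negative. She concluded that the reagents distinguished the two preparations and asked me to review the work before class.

A hasty rejection based on seeing "ampicillin-resistant" beside "enhancer" would discard a sound result. The concern with that reagent arises when cells have actually been incubated with ampicillin. Resistant E. coli can then lose their signal and be scored as susceptible, even though live and heat-killed controls behave normally. In such an assay, the dye conditions must be chosen for each antibiotic using exposed resistant and susceptible strains.

Her cells went from plain LB to the dye without encountering any antibiotic. Resistance is simply a property of the strain she picked, and she is making no susceptibility call. Drug-free cells tolerate the enhancer, and her live and heated portions represent exactly the material the students will handle.

The ordinary reading therefore stands. For each half, subtract the undyed Ct from the dyed Ct. The small difference for unheated cells shows that they excluded the dye, while the large difference for heated cells shows effective suppression. With the no-template wells clean, I approved the exercise as written, including the enhancer and her existing controls.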